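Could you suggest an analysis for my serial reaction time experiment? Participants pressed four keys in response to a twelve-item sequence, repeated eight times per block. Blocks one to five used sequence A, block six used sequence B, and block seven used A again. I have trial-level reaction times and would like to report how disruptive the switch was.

Work repetition by repetition, plotting median correct reaction times across blocks five to seven. People begin adapting to B within two or three repetitions and take similarly long to settle back into A. A whole-block contrast therefore probably understates disruption from both sides.

Preselect B's first two repetitions, and subtract the late-training median from their median to get the initial cost. Report adaptation as early minus late B, less the corresponding change in block five. Treat block seven separately as recovery. This window is unvalidated, so prefer the whole-block score if B's curve is flat.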